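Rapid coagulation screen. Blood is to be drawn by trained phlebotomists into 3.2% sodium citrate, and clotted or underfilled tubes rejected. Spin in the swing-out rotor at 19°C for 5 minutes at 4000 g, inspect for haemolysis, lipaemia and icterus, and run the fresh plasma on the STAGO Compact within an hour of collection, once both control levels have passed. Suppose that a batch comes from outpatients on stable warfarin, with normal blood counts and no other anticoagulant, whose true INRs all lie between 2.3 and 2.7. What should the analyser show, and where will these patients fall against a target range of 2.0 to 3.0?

The conventional spin, roughly 1500 g for 15 minutes, was designed for citrated whole blood with ordinary cell counts. It relies on cells sedimenting intact while clotting factors stay in solution. Warfarin reduces the activity of factors II, VII and X without altering those properties, so the question is whether the faster spin separates this blood adequately.

Residual platelets are one possible concern. Sedimentation scales approximately with force multiplied by time, and 4000 g for 5 minutes gives 20,000 g-minutes against the conventional 22,500. Slightly more platelets might remain, but prothrombin time reagent supplies tissue factor and phospholipid in large excess, making the test insensitive even to counts well above the usual platelet-poor limit. Platelets matter much more for lupus anticoagulant testing, heparin monitoring or plasma that is frozen and thawed, none of which applies here.

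Cell damage from the higher force is another possibility, but a brief spin at 4000 g should cause little haemolysis in properly collected blood. The samples are also inspected, and the analyser's mechanical clot detection is largely unaffected by plasma colour. To cross a target boundary, a result at either extreme would have to move by more than 0.3, or about 11 to 13%. Any effect of this spin is likely to be a few percent at most.

The analyser should therefore show INRs of about 2.3 to 2.7, give or take roughly 0.1 to 0.2 of ordinary analytical variation. These patients should fall within the target range of 2.0 to 3.0.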